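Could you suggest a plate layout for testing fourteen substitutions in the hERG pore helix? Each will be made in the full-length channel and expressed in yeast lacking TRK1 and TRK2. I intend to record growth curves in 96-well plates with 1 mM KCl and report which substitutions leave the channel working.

Give your first plate to a KCl titration of unmutated hERG and empty vector, using washed cells in replicate. hERG rescues this yeast at 5 and 10 mM but not below 2 mM, so your medium would make even the normal channel look dead. That evidence comes from one strain, and labs' results vary, so test your own strain and medium. Choose the widest reproducible growth gap where the vector stays flat. Test your fourteen there, beside both controls, only if a nonconducting mutant that reaches the surface normally fails to rescue.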